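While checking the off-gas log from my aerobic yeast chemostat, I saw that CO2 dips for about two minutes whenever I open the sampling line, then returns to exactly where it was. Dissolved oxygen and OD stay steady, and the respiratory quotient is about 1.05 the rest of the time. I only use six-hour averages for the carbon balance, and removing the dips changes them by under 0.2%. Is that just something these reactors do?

Yes, that's a common sampling artefact, and nothing you describe suggests a problem with the culture. Opening the line briefly releases headspace pressure or gives the gas another way out, so less exhaust reaches the analyser. Depending on the plumbing, a little room air may get in too. The two minutes is about what you'd expect for the pressure to recover and the tubing and analyser to flush through.

The rest of your data agree. Steady dissolved oxygen and OD, along with an exact return to baseline, indicate that the steady state is undisturbed, and a respiratory quotient of 1.05 is normal for yeast respiring glucose. A change of under 0.2% is well below the usual uncertainty in gas flow and dry weight measurements, so your carbon balance is fine with the dips left in or taken out.

I'd keep the averages as they are and record the sampling times so the dips are easy to explain later. If you want cleaner plots, mask from the moment you open the line until about three minutes after you close it, using the same window for oxygen and CO2. When you need an off-gas reading to pair with a particular sample, take the average of the ten minutes just before sampling. If any alarm or feed control runs off CO2 or the respiratory quotient, have it ignore that same masked window.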